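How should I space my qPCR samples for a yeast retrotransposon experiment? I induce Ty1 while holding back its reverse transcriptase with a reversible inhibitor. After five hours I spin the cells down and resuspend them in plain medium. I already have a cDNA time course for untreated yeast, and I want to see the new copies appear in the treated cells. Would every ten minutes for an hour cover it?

Best answer: That hour could miss the rise entirely. Reversible binding doesn't guarantee that synthesis restarts promptly inside cells. HIV-1 vector cDNA synthesis can stay suppressed for hours after high-dose nevirapine is removed. That evidence is narrow and yeast may differ, but allow for a flat or creeping curve.

Run a pilot with untreated, released and continuously inhibited yeast, all spun and resuspended alike. Sample at release, hourly and the next day, scaling everything to one untreated reference. Put your closely spaced samples wherever the released culture begins to outpace the continuously inhibited one.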